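A hasty reader takes a bacterium's genus as settled when several tree-building methods agree. Yet all use one sequence alignment, and where few bases separate genera, a small misalignment misleads them together.

Likewise, two PCR assays on pet faeces can report only an animal-adapted Giardia while missing a type that infects people, probably because both favour the same member of a mixture. In each case, the second test inherits the first one's weakness.

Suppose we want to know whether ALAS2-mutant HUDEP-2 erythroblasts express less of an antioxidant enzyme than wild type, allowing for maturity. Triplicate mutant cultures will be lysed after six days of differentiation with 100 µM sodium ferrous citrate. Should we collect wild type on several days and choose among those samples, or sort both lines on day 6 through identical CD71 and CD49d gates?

Sorting relies on two indicators exposed to one disturbance, which can shift both without breaking their agreement. Here disturbed heme and iron metabolism corresponds to the faulty alignment. In these mutants, CD71 and CD49d can both fall, possibly through iron loading, while morphology shows less maturation. Identical gates could pair younger mutants with older controls, passing off a stage difference as an enzyme defect.

Take the timed harvests. Score May-Grünwald-Giemsa cytospins blind for nuclear condensation and cell size, and check that 1 mM 5-aminolevulinic acid during differentiation restores mature forms. Then choose wild type that looks no more mature than the mutant, perhaps day 4.5 against day 6, and compare the enzyme in that pair.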